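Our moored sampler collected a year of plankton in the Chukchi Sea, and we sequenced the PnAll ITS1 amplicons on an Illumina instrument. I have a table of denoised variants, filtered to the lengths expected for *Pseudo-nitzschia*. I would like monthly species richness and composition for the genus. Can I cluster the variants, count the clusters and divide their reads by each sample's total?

Identify the clusters first. PnAll also amplifies *Fragilariopsis oceanica*, which is common there, and its 190 bp product survives length filtering on any instrument. Keeping it inflates richness and depresses every true share. Compare your sequences with references covering *Pseudo-nitzschia*, *Fragilariopsis* and other polar diatoms. Count only confirmed *Pseudo-nitzschia* species, and divide each one's reads by their combined reads. Report *F. oceanica* and unidentified clusters separately as fractions of all reads. The unidentified ones may be other genera, so include them only in an upper richness estimate and a sensitivity check.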